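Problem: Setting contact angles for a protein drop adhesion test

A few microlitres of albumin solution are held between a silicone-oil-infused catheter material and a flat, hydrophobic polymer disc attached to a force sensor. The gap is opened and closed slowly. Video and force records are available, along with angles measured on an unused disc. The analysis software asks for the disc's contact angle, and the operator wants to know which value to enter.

Extract the angle and contact radius at both ends in every frame, and enter the disc's measured angle for each height. A fixed value may fail because oil can coat the drop and reach the disc. Unlike the infused material, a plain polymer may not retain a continuous film, and the oil can instead form a ridge that pins. Treating the disc as either unused or lubricated then underestimates its angle range.

1. Plot the measurements against gap. Suspect pinning if the infused end does nearly all the sliding while the disc's radius barely changes. The disc's angle should form a sloping loop with no advancing or receding plateaus, possibly spanning twice the dry range.

2. Test a spare disc by adding and withdrawing liquid from a sessile drop, before and after oil reaches it. A broader range with oil supports ridge pinning. Match the contact times, because adsorbed protein can also pin an edge. Estimate the oil's own angle on the disc too.

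3. Repeat the bridge cycle with dyed oil to confirm transfer. An apparently clean profile does not exclude a tiny ridge.

4. Obtain γ from an oil-cloaked pendant drop of your solution.

5. Check the sensor against F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂). Take the contact radius R, apparent angle θ and signed principal curvature radii at the disc.

6. If you simulate the shape, include small ridges at both surfaces. Solve γ cos θ = γog cos θog − γod cos θod for θod at each height. The subscripts denote oil–gas and oil–drop, and those angles are measured through the oil. Set both to zero only for complete lubrication.

Keep the orientation consistent, since mounting the infused material on top can increase force hysteresis. The evidence for ridge pinning is indirect and comes from glycerol–water on coated glass, so rely on steps 1 to 3 for your materials. Fast cycling, or a disc that holds a continuous oil film, may behave differently.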